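Budding assays are meant to show how a cell's coat proteins load cargo into transport vesicles. Their standard buffers are rich in acetate, which binds a pocket that the coat uses to recognise cargo. It possibly competes there, reducing capture and making a drug aimed at that pocket seem weaker.

ATP uptake assays on adrenal granule vesicles have a related difficulty. Uptake rises and then collapses as chloride increases, and the best concentration moves with the ATP supply, for unknown reasons. Both cases warn against assuming that a routine buffer ingredient is inert.

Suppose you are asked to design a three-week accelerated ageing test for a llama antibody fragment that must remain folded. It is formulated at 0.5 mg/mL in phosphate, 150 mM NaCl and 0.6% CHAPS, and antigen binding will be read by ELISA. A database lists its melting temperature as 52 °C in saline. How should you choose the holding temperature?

Like acetate and chloride, CHAPS is abundant and easily ignored, and at such excess even weak binding can move an equilibrium. The quantity at risk is the melting temperature. If it falls, a warm hold will partly unfold the fragment and make its shelf life look too short.

This can happen: the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold melts near 49 °C without detergent but near 37 °C in 0.75% CHAPS, probably because of the detergent, and should be held near 25 °C. Findings elsewhere are mixed, and include stabilisation, so for our fragment this is only a suspicion. Unlike acetate, the detergent belongs to the product and must stay.

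1. Record tryptophan fluorescence from 20 to 95 °C, with and without CHAPS.
2. Locate the first transition's midpoint and onset.
3. Hold 10–12 °C below the formulation's midpoint, and below onset.
4. Compare binding with a −70 °C reference on days 0, 1, 3 and 7, then weekly.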